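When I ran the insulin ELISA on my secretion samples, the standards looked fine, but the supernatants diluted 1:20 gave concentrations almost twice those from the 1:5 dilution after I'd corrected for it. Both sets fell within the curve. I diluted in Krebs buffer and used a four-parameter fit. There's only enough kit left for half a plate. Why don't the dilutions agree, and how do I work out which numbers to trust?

My best bet is that the 1:5 wells are under-reading near the top of the curve, where a value can be in range but poorly estimated. That would favour the 1:20 numbers, but check your existing data before choosing.

Plot the two corrected values against each other, and confirm that the standards back-calculate within about 15%. If the disagreement grows in the highest samples, with 1:5 readings near the plateau, use 1:20. If the gap is roughly constant and the 1:20 readings sit near the bottom, suspect background from Krebs, which your correction multiplies by twenty. Then 1:5 is closer, and refitting with 1/y² weighting may help the low end. A steady twofold ratio suggests a dilution error or interference from something in the supernatant. Krebs without BSA can also lose insulin to plastic, so include 0.1%.

If that doesn't settle it, spend 24 wells, all in duplicate, on six standards including zero, Krebs alone, a mid-range standard prepared in Krebs, and one high sample at 1:5, 1:10, 1:20 and 1:40 in kit diluent. Pipette at least 10 µL when diluting. A raised Krebs blank or recovery outside 80 to 120% implicates the buffer.

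Trust the range where consecutive dilutions agree within about 20%, and save the remaining wells for key samples with fresh standards. Avoid applying a blanket correction factor, which could distort your stimulation indices.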